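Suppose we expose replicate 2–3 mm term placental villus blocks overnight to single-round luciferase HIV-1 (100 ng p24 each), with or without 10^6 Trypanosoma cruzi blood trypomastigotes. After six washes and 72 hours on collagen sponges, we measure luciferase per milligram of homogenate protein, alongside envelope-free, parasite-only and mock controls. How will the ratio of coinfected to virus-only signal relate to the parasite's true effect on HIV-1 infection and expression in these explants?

Let's write the ratio as light per milligram with parasites, divided by light per milligram without them. Within a placenta, both arms share the virus stock, dissection, washes and culture time. Any injury from the virus inoculum or ordinary explant decline should largely cancel, especially as a single-round virus cannot spread. We need to look at what only the coinfected arm experiences.

Parasite damage would not cancel, because dying cells can stop making luciferase while still contributing protein. To mimic a severalfold reduction, though, it would have to disable most reporter-bearing cells. A million parasites is a substantial dose, and some local trophoblast injury is plausible. But the block contains very roughly a million or more nuclei, only a fraction of the parasites invade, and most of the rest are washed away. We also harvest at under four days, whereas replication and host-cell rupture generally take about four to six. Widespread destruction is therefore unlikely, although limited injury could matter for a small difference.

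What about the denominator? At a few picograms each, the entire parasite inoculum supplies a few micrograms of protein, against roughly several hundred in a block. Washing lowers that contribution and intracellular growth raises it, but we would need to double total protein to halve the ratio artificially. We are well short of that.

We also add whatever accompanies the parasites from blood, particularly platelets. How much depends on purification, so attributing the effect to the organism assumes a clean preparation. Identically processed uninfected blood would check that.

With clean parasites and signal well above the envelope-free background, we should expect the background-subtracted ratio to track the true net effect reasonably well, so 0.3 would mean about 70% less infection and expression combined. Histology and LDH release can confirm comparable tissue condition. The ratio will not distinguish fewer infected cells from less expression per cell, or report on viral spread.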